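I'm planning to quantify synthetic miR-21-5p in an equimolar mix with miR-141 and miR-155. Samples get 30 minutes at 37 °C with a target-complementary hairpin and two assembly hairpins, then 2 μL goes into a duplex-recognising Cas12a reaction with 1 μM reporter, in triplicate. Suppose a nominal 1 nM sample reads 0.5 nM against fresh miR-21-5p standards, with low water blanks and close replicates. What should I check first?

Hairpin assembly assays are calibrated on clean, intact, single-stranded target, and rely on that target being free to bind a toehold. A synthetic mixture in the same buffer closely resembles that material. The relevant differences are the two companion RNAs and the sample's handling history.

The companions could open the recognition hairpin, but that would generally raise the reading. Blocking it is also implausible, since roughly 1 nM of a poorly matched RNA cannot occupy half of a hairpin pool supplied in the usual large excess. Binding to the target deserves more thought, because miR-141-3p has partial complementarity to miR-21-5p. However, hiding half the target at 1 nM each would require a dissociation constant near 0.5 nM and resistance to displacement. A short, interrupted duplex at 37 °C is probably weaker than that, and excess fully complementary hairpin should capture target as it comes free. This is a secondary suspect.

A real shortfall in intact RNA is more likely. A 100 µL aliquot at 1 nM holds only about 0.7 ng, so adsorption or trace RNase can readily remove half, while fresh standards escape that loss. A stock or dilution error would look the same. Low blanks and close replicates detect none of these.

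The first check is therefore the sample's actual miR-21-5p content. Confirm that 1 nM means each RNA, since 1 nM total would contain only 0.33 nM target. Then use the stock that supplied the standards to prepare fresh 1 nM target, alone and with both companions, in matched buffer and low-binding tubes. Read these beside the original within the curve's responsive range. Most likely both fresh samples will read near 1 nM, locating the deficit in preparation or storage. Only if the fresh mixture alone falls short should the companions be tested separately, starting with miR-141.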